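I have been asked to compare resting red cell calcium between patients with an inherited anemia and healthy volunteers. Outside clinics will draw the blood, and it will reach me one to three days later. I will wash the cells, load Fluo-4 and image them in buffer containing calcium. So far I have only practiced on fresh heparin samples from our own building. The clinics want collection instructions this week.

A hasty result would blame the disease for calcium that the journey let in. In warm heparin, cells burn their glucose, lose ATP and become leaky, so they read high in my buffer. Warm EDTA fails too. Fuel and intact membranes seem to matter more than normal plasma calcium or active pumps in transit.

I will therefore request fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes, refrigerated promptly and shipped at 4°C without touching the cold packs. Chelation barely changes the fresh baseline, and either cold or CPDA can hold it for about three days, so using both gives me a margin. Healthy blood will travel in every box.

On arrival I will check hemolysis, wash and load with glucose and calcium present, and read at a fixed time after any transient overload has settled.

The evidence is thin and other labs' results are mixed, so I need a pilot. I will measure patient and control blood fresh and after 24, 48 and 72 hours with intermittent shaking, divide by each donor's fresh value, and allow only delays with drift well below my expected effect.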